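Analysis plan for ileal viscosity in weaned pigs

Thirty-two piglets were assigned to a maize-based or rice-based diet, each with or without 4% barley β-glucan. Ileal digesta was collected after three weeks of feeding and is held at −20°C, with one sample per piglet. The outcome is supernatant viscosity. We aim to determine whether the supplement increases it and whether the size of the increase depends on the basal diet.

Every sample will be measured both heated and unheated, because thawed digesta can show no β-glucan effect even when a large one is recoverable.

After thawing, mixing and centrifugation (12,000 × g, 10 minutes), each supernatant will be divided. One aliquot will be sealed, heated at 80°C for 10 minutes, mixed and cooled. Both will be read at 20°C and 129 s⁻¹. Unsupplemented samples will undergo identical processing, as heating is expected to raise their viscosity approximately twofold.

The primary contrast will be heated supplemented minus heated unsupplemented viscosity within each basal diet. Means will come from a log-link gamma model containing supplement, basal diet and their interaction. Unheated results will be reported, but cannot alone support a finding of no effect.

Because the procedure has little validation, a pilot will compare heating before and after centrifugation to fix the order, and lichenase digestion of heated, cooled aliquots will check attribution to β-glucan. Without fresh measurements, conclusions will be restricted to the recoverable thickening capacity of the liquid phase.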